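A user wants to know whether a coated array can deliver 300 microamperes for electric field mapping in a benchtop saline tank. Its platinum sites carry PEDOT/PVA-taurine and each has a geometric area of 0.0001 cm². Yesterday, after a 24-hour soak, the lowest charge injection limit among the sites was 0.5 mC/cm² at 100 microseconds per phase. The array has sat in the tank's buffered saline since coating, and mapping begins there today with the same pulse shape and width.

**Check whether the recorded limit still applies.** An early value can overstate performance when this coating is subsequently dried and sterilised with ethylene oxide, even if its charge storage capacity looks preserved. Such arrays need pulse testing again after rehydration. This array has stayed immersed and has undergone no processing since it was measured. The electrolyte and pulse width also match, so use yesterday's value as it stands.

**Convert the limit to a current.** Multiply the injection limit by geometric area, then divide by phase width. Here, 0.5 mC/cm² times 0.0001 cm² gives 50 nC per phase. Spread over 100 microseconds, that is 500 microamperes. The requested 300 microamperes delivers 30 nC, or 60% of the weakest site's limit.

**Proceed with the mapping.** No derating for processing or new baseline is needed. Keep the biphasic pulses charge-balanced and watch the voltage trace as usual, confirming that cathodic polarisation, with the access voltage removed, does not pass −0.6 V against Ag/AgCl.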